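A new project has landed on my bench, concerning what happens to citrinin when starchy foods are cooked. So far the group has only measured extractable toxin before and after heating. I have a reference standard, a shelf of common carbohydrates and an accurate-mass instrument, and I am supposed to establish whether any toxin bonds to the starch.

Methyl glucoside would spare me a digestion, but citrinin can disappear in it without leaving detectable conjugates, so a negative would settle nothing. I'll heat the toxin on actual starch (140 °C, one hour) and break that down with α-amylase before LC-MS. Looking only for the intact ester would probably miss the binding, since the main products have shed both water and carbon dioxide. My positive-ion list therefore starts with m/z 369.154 and 531.207. Their identities are still provisional, so I'll process each ingredient separately as a check.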